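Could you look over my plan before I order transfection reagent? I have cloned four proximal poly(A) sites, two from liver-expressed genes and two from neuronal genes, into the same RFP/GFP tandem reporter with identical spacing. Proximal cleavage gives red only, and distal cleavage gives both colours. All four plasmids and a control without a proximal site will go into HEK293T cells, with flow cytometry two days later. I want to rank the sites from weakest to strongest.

Transfect all five plasmids side by side, as you planned, in three independent replicates. For each, calculate median log2(RFP/GFP) in RFP-positive cells and subtract the control value. The highest score marks the strongest site, provided GFP remains above background.

Transient reporters become a concern when you compare cell lines, because they can conceal differences that piggyBac integration can recover. All your constructs go into HEK293T, so there is no difference between lines to conceal. Ordinary transfection is adequate for this ranking, and you can order the reagent.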